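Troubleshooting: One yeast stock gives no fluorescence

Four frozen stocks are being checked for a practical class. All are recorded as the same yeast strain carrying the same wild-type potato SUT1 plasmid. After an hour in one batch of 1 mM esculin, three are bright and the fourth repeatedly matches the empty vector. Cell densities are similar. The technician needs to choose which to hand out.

Use the three bright stocks and keep the assay at 1 mM. That concentration can hide functional transporters with low affinity, such as SUT4, which call for about 8 mM and a sucrose competition check. These stocks carry high-affinity SUT1, however, and the same protein is plainly detectable in neighbouring wells. Read the fourth stock as lacking normal uptake, and replace it or check its plasmid. Assay performance is not uniform across labs, so confirm the chosen stocks against the empty vector before class.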